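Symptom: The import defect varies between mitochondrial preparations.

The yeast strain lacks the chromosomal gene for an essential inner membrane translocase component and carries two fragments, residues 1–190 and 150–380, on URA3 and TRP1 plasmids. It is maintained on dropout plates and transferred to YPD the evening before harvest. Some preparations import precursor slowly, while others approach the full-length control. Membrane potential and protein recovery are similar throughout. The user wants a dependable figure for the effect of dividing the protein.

Cause: Such variation can arise when some cells regain the intact gene, probably by recombination between the overlapping coding regions. In YPD they can lose a plasmid and outgrow the split strain, because survival requires only the protein's function. The earlier they appear, the more normal the import looks. One night can be enough, although this is not well quantified. Check by blotting your fast and slow preparations for full-length protein.

Remedy: Above all, eliminate the YPD step. Restart from a selectively kept stock, and use 0.67% yeast nitrogen base, 2% glucose and supplements lacking uracil and tryptophan for every plate and liquid culture. Begin at 30°C. Measure the doubling time in this medium, and allow that time multiplied by log2(target OD/starting OD). Harvest in logarithmic phase, increasing the volume if yield is low. Grow the control, carrying both markers, in the same medium.

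Verification: Some recombinants may keep both markers, so immunoblot every preparation beside the control with antibodies recognising both fragments. Reject those with full-length protein, and treat unexpectedly rapid growth as a warning.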